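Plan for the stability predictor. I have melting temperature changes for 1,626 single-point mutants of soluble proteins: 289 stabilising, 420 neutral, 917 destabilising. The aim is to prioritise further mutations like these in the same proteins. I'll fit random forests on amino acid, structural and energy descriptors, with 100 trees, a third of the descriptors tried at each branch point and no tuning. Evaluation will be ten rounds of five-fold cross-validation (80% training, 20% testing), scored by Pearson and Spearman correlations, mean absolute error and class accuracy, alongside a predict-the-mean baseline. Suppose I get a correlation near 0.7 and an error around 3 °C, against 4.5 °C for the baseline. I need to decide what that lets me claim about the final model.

Let's begin with what random cross-validation was built for: examples drawn from the same population as the cases we will later predict. It silently relies on a held-out example being about as related to the training set as a future example will be. Our mutants cluster within proteins, so the forest can learn each protein's tendencies and benefit from them in the test folds. That would flatter a claim about unseen proteins. However, we want further mutations like these in the same proteins, where the same information will be available, so our material has the property the method needs. The same holds for shared positions, provided our candidates revisit measured sites about as often as the existing mutants do.

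Next we ask whether the 80/20 split shapes the result. Each fold trains on about 1,300 mutants and tests on about 325, and every mutant is tested once per round. A 90/10 split would add only about 160 training examples, and the final model gets 25% more than each fold. Learning curves are usually shallow by this size, so we might gain roughly 0.01 to 0.02 in correlation, or a tenth of a degree in error. That is small beside our 1.5 °C advantage over the baseline, and it makes our estimate slightly conservative.

We can therefore claim that the final model, fitted to all 1,626 mutants, should predict similar mutations in these proteins with a correlation near 0.7 and a mean absolute error around 3 °C, a third lower than predicting the mean. With no tuning, there is no selection optimism to subtract. That supports using it to prioritise candidates as planned, though it does not guarantee that an individual pick will stabilise or establish performance on new proteins.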